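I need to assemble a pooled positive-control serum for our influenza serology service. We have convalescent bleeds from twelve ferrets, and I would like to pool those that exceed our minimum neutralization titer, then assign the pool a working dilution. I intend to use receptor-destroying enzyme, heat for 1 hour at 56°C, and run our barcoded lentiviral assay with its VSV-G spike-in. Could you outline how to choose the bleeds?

Your selection depends on the spike-in infecting equally well at every serum concentration, so settle that first. According to reports, sera from influenza-infected ferrets reduce VSV-G lentivirus infection while leaving the same lentivirus with the RdPro envelope alone. If serum cut both your test virus and your standard by half, their ratio would show no neutralization. You could discard good bleeds and assign the pool too concentrated a working dilution.

1. Prepare two or three bleeds with your full enzyme and heat protocol. Do not treat that protocol as protection, since nobody has settled whether it reduces the effect, leaves it unchanged or even introduces it.

2. Pick a candidate standard. Begin with RdPro if you can get it readily, as it is workable, although its superiority remains to be demonstrated. If your freezer holds only VSV-G, test that before making RdPro.

3. On one plate, titrate the prepared sera against the candidate in duplicate, starting with the most concentrated serum the assay will contain. Include no-serum wells. Measure infection directly, for example by reporter signal, because a share of sequencing reads cannot show whether the standard itself has dropped.

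4. Keep the candidate if infection stays close to the no-serum value throughout. Otherwise, repeat with the other envelope. If both decline, look at cell viability and do not normalize to either.

5. Run all twelve bleeds with the passing standard, added to account for about 1% of viral DNA recovered without serum. Calculate fraction infectivity as (test counts / standard counts) divided by the same ratio without serum, and fit the 50% titers.

6. Repeat the control plate if you later bring in sera from another source or alter their treatment.

Pool the bleeds that clear your threshold against the passing standard, and titrate the finished pool against that same standard to set its working dilution.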